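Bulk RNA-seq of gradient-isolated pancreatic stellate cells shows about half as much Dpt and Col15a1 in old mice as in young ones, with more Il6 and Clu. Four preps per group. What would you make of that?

I'd first check whether the old preps contain more mesothelium. A shift from a resting fibroblast state towards a stressed, inflammatory one is plausible with age, but bulk data can't tell whether the cells changed or you recovered a different mixture. I'd consider three explanations.

1. The gradient collects different cells from old tissue, perhaps because lipid content affects buoyancy. Mesothelial cells from the pancreatic surface can be plentiful even in preps that pass retinoid and droplet checks. They express Clu, can make Il6, and would dilute the fibroblast genes Dpt and Col15a1. Whether carryover rises with age is uncertain, so see if Msln, Upk1b and Gpm6a rise as Dpt falls. Also check Pi16, Pdgfra, Des and Rgs5 for stromal composition, and Krt19, Cpa1 and Ptprc for contamination, though mesothelium expresses Pdgfra and Krt19 too. Ductal and stressed acinar cells can contribute plenty of Clu.

2. The cells themselves have aged. Look for Cdkn2a, Cdkn1a, Cxcl1 and Ccl2 rising and Lmnb1 falling. Il6 and Clu alone don't establish senescence.

3. Old tissue suffered more during digestion, which rapidly induces Il6. Look at Fos, Jun, Atf3 and Hspa1a alongside your digest times.

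Start with those checks in the existing data, plotting each prep separately. Four per group can support a twofold change if it is consistent, survives multiple-testing correction and isn't confounded with prep day. If mesothelium is appreciable, retest in sorted retinoid-positive, SCA1-positive cells lacking F4/80, CD45 and CD31.

Then do RNAscope for Dpt, Il6, Pdgfra and Upk1b on sections, which avoids isolation artefacts. Among Pdgfra-positive, Upk1b-negative cells, fewer Dpt-positive cells suggests a population shift, while less signal per cell suggests a change of state.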